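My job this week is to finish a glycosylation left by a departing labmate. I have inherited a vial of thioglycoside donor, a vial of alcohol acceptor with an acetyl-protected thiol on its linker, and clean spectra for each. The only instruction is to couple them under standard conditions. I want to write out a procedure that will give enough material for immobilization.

That protected thiol is a thioester, so the promoter may attack it, however remote it is. Premixing could cost me nearly all my product. I will therefore activate the donor alone at −78 °C with 3 equivalents of AgOTf and just 1.0 of p-toluenesulfenyl chloride. When both color and donor have disappeared, I will add 0.9 equivalent of acceptor and warm gradually to −20 °C. With the promoter already spent, roughly 70% is plausible. Support for this is limited, so I will start small and confirm the mass and intact S-acetyl group.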